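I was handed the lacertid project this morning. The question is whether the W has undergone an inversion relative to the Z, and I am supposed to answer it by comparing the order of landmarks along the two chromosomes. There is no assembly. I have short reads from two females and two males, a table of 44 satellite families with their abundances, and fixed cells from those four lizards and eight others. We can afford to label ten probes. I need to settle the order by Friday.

My first instinct is to sort by female/male ratio and order the top ten. But an inversion test needs landmarks on both chromosomes, and an array that merely changed position leaves the ratio at 1. I would be discarding the markers I need most.

The ratio is roughly (female autosomal amount + Z + W)/(male autosomal amount + 2Z), so autosomal copies also bury real W enrichment. With four lizards, one variable autosomal cluster could top the list, however large the excess.

I will therefore pick six families without regard to bias. Any known from relatives' sex chromosomes come first, then any sharing a RepeatExplorer supercluster with rDNA, then clearly tandem families, both very abundant and moderate (about 0.1–0.25% of the genome). That split is my judgment, since the evidence covers few species.

Four places go to families with normalized ratios ≥ 2 or < 0.75, or no male reads, most abundant first. Rare female-biased ones stay eligible because they could label W alone.

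Before proposing an inversion, I will orient the arms by two-color FISH and check marker order in several lizards per sex.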